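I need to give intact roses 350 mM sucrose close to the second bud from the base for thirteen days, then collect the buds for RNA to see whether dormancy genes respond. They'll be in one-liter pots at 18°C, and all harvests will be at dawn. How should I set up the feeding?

Whatever you assemble has to keep a strong solution dissolved right up to the point of entry. Send one along damp threads, and water loss can make it drop solute before it gets there. With an ordinary stem wick, your buds could therefore see less sucrose than planned, and unchanged transcripts would be misread as indifference to sugar.

Although 350 mM sounds moderate, crystals can appear on rose wicks from 300 mM, even with protection against drying. Evaporation probably explains it.

Hold the concentration at 120 g/L and let the bud's own leaf take it up. Remove the leaflets apart from the pair next to the stem, and immediately sink the cut end of the rachis in a propped-up 1.5 mL tube of solution. Set up mannitol controls identically. Add more as the level falls, and when a week has passed, recut 0.5 cm further back and submerge the new end straight away.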